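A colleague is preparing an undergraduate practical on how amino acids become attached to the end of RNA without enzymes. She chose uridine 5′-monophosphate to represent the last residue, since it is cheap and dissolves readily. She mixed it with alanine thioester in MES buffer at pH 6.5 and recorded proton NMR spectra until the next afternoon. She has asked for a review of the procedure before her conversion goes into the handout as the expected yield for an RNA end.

The procedure needs one substantial change, which is to use plain, unprotected uridine. The monophosphate looks closer to RNA, but its phosphate is a monoester that can carry two negative charges, whereas RNA's last residue carries a singly charged diester. Diesters react about as well as nucleosides. Monoesters react far less, probably because the extra charge raises the pKa of the 2′,3′-diol. Her handout is therefore likely to understate the yield.

I would revise the practical as follows.

1. Mix about 20 mM uridine with 200 mM thioester in 0.5–1 M MES at pH 6.5 and room temperature. Leave the thioester's amine free, since N-acylation blocks the reaction. The 5′-hydroxyl barely competes and needs no protection.
2. Record spectra for at least a day. Do not raise the pH to 8–9 to fit the timetable, because the extra speed costs yield, selectivity and ester stability.
3. Add the H1′ integrals of the 2′-ester, 3′-ester and bis-ester, and divide by the total for all uridine species. Students should expect roughly 20–25%.
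4. Include 2′-deoxy and 2′,3′-dideoxy nucleosides. Both should remain almost untouched, showing that the diol is responsible.
5. Before making a claim about RNA, repeat the reaction on a labelled oligonucleotide annealed to its complement. A single strand also reacts at internal 2′-hydroxyls, which inflates the apparent yield at the end.
6. Analyse that reaction on a cold denaturing gel near pH 5 so that the esters survive. A control duplex whose labelled strand ends in a 3′-phosphate should give almost no product.

Results from other laboratories are mixed, and the pKa explanation is inferred from reactivity trends. She should run uridine beside its monophosphate to see how large the gap is in her hands. The handout should also say that the choice of model needs reassessing for enzymes, organic solvents or donors strong enough to acylate phosphates.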